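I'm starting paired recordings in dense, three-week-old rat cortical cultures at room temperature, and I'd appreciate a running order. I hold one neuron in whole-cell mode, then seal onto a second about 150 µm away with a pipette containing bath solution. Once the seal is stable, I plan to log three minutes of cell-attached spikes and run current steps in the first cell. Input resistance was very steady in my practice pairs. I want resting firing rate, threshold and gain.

Put a ten-minute wait between your last seal and all data collection, including the cell-attached log. Five minutes is the minimum.

Pipette outflow and membrane indentation trigger a calcium wave that reaches roughly a third of nearby neurons. For the next few minutes, expect responders to have thresholds about 2 mV lower and to fire about a quarter more during steps. Bath solution in the pipette does not prevent this, and input resistance stays steady throughout.

1. Let the first cell recover for ten minutes, then measure its baseline threshold and firing-versus-current curve.
2. Lower the second pipette with the least pressure that keeps it clean.
3. Watch the first cell's voltage. At 150 µm, a slow depolarization arriving about three seconds later marks a likely responder, even without spikes.
4. Release pressure, seal and start a timer. Restart it after any further approach, successful or not.
5. At ten minutes, log spontaneous spikes, then run the steps.

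For the sealed cell itself, the wait is a precaution. Bin its spikes by minute in pilot pairs to confirm that the rate has settled.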